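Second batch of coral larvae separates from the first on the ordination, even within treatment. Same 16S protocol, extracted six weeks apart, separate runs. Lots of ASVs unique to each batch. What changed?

My best bet is that the two runs were processed differently, so identical organisms received different ASVs. Check these in order:

1. Trimming or denoising differed. Align abundant batch-specific ASVs, looking for pairs that are identical except at their ends. If you find them, reprocess from raw reads with identical primer removal and trimming, learn DADA2 errors per run, then merge tables and remove chimeras.

2. Reagent contaminants changed, which matters with low-biomass larvae. Look for taxa such as Ralstonia or Bradyrhizobium in the blanks and low-yield samples. Run decontam by batch, using DNA concentrations if you have no blanks. Scarce contaminants enter PCRs by chance, so blanks miss many. If blanks split before PCR share a dominant contaminant, trust ASVs that outnumber it within a sample, drop those below roughly a fifth of it (check with a diluted mock), and provisionally keep the rest if absent from blanks. Otherwise, for low-yield samples, require ASVs to repeat across PCRs, unexplained by controls.

3. Depth or host reads differed. If the unique ASVs are mostly rare, remove mitochondrial and chloroplast sequences, rarefy, and compare using Bray-Curtis.

4. The larvae really differed. Different spawns, parents, ages or seawater could all do this, and distinct, abundant marine taxa would point that way.

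The quickest test is to collapse to genus and redo the ordination. If the separation disappears, suspect processing first, although strain differences can look similar.

If it persists, amplify and sequence five or so extracts from each batch together, with blanks and a mock community. A remaining gap points to extraction or biology. Provided both batches contain every treatment, you can still test treatment by including batch in the model and permuting within it.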